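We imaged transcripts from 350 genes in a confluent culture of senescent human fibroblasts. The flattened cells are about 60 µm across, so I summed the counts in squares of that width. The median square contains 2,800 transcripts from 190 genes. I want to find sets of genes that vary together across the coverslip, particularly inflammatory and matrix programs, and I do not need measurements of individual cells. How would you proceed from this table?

Keep your grid and run independent component analysis on it. Matching squares to cell diameter causes trouble when the cells are small and each square catches only a sparse fragment. Genes from one program then barely vary together, and components can end up describing one gene apiece. Your squares are 60 µm wide and typically hold thousands of transcripts from over half the panel, so that shortage is absent.

Drop any squares with fewer than five transcripts, normalize with sctransform, and keep all genes. Run FastICA with about 100 components. Orient each so that its most extreme weight is positive, and retain those with kurtosis above 3.

Label each component from its map and from the genes whose loadings lie at least three standard deviations from its mean loading. Merge duplicates, of which a single culture may give many, and remove imaging artifacts, uninterpretable signals and anything confined to a few squares. Then map the weights of any inflammatory and matrix components to see where on the coverslip each program is active.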